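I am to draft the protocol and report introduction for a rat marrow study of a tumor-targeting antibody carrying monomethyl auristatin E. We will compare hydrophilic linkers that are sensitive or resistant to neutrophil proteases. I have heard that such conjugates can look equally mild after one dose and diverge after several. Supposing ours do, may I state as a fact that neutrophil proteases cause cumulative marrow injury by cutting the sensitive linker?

I can call that the likely explanation, but no more. Cleavage by purified elastase or proteinase 3 shows what those enzymes can do, while other proteases could be responsible inside a rat. Nor do normal counts at one week prove that injury builds slowly, because reticulocytes might already have fallen and rebounded.

The divergence itself is established for one stereoisomer pair on a nontargeting antibody in female Sprague-Dawley rats. Our antibody has a target, so I need to check that it carries over.

My protocol will specify vehicle or 10 mg/kg of conjugate intravenously on days 1, 8, 15 and 22, with loading, hydrophobicity, plasma binding and antibody exposure shown to be comparable. Neutrophils and reticulocytes on days 23 and 29, together with day 29 sternum and femur histology, will decide the comparison. Counts on day 5 and before dosing on day 8 will address whether onset is delayed.

For the outcome I am supposing, I will write: "Repeated dosing depleted marrow more with the sensitive linker, probably through cumulative injury from cleavage by neutrophil proteases."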